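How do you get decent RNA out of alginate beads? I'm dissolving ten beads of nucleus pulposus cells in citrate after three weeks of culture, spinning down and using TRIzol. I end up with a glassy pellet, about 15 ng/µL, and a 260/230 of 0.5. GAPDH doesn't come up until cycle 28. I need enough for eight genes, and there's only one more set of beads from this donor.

That glassy pellet is probably alginate, which precipitates with RNA and inhibits RT-PCR. Residual guanidine may also be lowering your 260/230. I'd wash the cells more thoroughly and finish on a column, rehearsing on beads of expendable cells first.

1. Dissolve ten beads in 2 to 5 mL of 55 mM citrate, 30 mM EDTA and 150 mM NaCl, pH 6.8, rocking for about ten minutes. Pool more beads if available.
2. Spin at 500 g for five minutes, repeat with fresh buffer, then wash twice in cold calcium-free PBS.
3. Homogenise in 1 mL TRIzol and clear at 12,000 g for ten minutes at 4 °C. Transfer the supernatant before adding chloroform.
4. Mix the aqueous phase with an equal volume of 70% ethanol and load a micro silica column. Treat with DNase, add an extra wash and elute in 14 µL.

Without columns, precipitate with 0.25 mL isopropanol plus 0.25 mL of 0.8 M sodium citrate and 1.2 M NaCl, which leaves most polysaccharide and proteoglycan dissolved.

Before touching the last beads, reverse transcribe your existing RNA neat and diluted tenfold. A GAPDH shift well below 3.3 cycles indicates inhibition, and column cleanup may rescue that sample. A normal shift suggests scarce or degraded RNA. About 100 to 200 ng should cover eight genes, with targeted preamplification as your fallback.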